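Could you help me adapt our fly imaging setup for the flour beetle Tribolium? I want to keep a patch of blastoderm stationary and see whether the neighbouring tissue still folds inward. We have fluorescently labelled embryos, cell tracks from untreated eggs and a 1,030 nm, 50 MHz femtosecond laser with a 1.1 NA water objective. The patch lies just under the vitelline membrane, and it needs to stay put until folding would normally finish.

In early fly embryos, a few micrometres of focal depth decide whether a laser-made attachment lasts. Cauterizing at the contact between epithelium and vitelline membrane holds through mesoderm invagination. Aiming 2–5 μm beneath the tissue surface, which feels natural when targeting cells, gives temporary resistance followed by detachment. That is working experience from Drosophila, without measured failure rates, so you must recalibrate it for beetles.

1. Use your untreated tracks to establish when and in which direction the patch normally moves. Stillness before then is no evidence of attachment. Fly flanks, for instance, scarcely move during early furrowing whether anchored or not.

2. Fill the objective's back aperture and take the fly settings as a starting point: about 200 mW at the aperture, with 40 ms exposures.

3. Find where your patch touches the membrane and put the focus on its apical surface, as near that membrane as you can. Spend most of your care here, because the bond presumably comes from fusing the two layers.

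4. Make a row of exposures, following the curved interface with the focus. In flies, rows run along the anterior–posterior axis, and 150 μm takes about 12–20 seconds. Lay yours across the movement you want to stop.

5. Image through the whole folding period and generate kymographs crossing every row. If treated cells resume their normal drift, that row has released. Inspect each row in each egg, since tissue under tension can also tear away.

6. Analyse a row as stationary only until its observed release, then remove that constraint or stop. Folding that follows detachment does not show independence from the patch's movement.

7. When a row fails, revisit depth before power. To check that the rule transfers, treat some eggs at the interface and others slightly deeper, and follow both sets to the end. Do not borrow holding times or expected furrow behaviour from flies.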